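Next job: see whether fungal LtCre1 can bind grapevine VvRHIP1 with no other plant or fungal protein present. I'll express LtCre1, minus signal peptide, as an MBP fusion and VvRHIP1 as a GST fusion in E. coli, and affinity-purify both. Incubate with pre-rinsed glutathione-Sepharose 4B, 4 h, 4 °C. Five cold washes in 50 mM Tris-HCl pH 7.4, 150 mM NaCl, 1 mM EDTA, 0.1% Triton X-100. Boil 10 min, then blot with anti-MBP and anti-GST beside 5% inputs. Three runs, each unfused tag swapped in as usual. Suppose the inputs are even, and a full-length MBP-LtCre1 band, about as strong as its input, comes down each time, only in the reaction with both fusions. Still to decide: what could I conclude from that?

The tag swaps deal with the commonest explanations for a false pull-down. If MBP-LtCre1 stuck to Sepharose or GST, or simply precipitated during the four hours, it would also appear with unfused GST. If VvRHIP1 captured MBP, the unfused tag would come down. A band matching a 5% input means that roughly 5% of the prey survived five washes, assuming the whole eluate is loaded, which is a credible recovery for a real interaction.

One remaining risk is bridging by something co-purified from E. coli, such as a chaperone or nucleic acid. The contaminant would have to persist through purification, bind both partners and hold that much prey through the washes. This is possible, but nothing described points to it, and it is less likely than direct contact. It would not introduce another plant or fungal protein in any case.

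A second is that a secreted fungal protein made in bacterial cytoplasm may lack its normal disulfides or glycans, and a misfolded fraction could be sticky. General stickiness should give some signal in the GST control, however, and none appears. The difference mainly limits extrapolation to the native protein.

The result would support the conclusion that LtCre1 without its signal peptide binds VvRHIP1 in vitro, most likely directly, with no other plant or fungal protein required. It would not establish affinity, stoichiometry or whether the two meet in infected grapevine cells.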